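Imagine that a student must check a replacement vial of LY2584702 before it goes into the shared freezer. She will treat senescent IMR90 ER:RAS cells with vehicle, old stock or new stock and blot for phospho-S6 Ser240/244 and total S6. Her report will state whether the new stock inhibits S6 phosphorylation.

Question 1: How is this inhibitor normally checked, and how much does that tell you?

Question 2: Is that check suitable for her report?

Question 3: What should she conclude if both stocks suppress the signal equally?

Answer 1: The usual check is a phospho-S6 blot, which misleads when taken as evidence of cytokine suppression. In these cells, the drug suppresses that signal but lowers IL1A and IL1B mRNA only slightly, less than S6K knockdown does.

Answer 2: Yes. Her report concerns S6 phosphorylation alone, which the blot measures directly. She makes no claim about cytokines, so she needs neither qPCR nor a knockdown comparison.

Answer 3: Provided total S6 is comparable across lanes, the new stock is active. She should approve the vial for use.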